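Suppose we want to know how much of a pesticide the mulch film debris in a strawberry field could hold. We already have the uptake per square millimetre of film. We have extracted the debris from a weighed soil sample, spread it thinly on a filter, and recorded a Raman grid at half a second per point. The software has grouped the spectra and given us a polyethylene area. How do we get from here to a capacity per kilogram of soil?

Your capacity is proportional to that area, which could be around threefold too small. Brief exposures leave weak edge spectra unassigned, and entire fragments vanish. So measure the area again before multiplying. Outline the fragments in a darkfield photograph, validate the outlines against hand marking, and identify each with about 20 seconds of signal near its centre. Sum the confirmed polyethylene areas, multiply by uptake, and divide by soil mass. Laboratories disagree about the loss, so never simply triple the answer. Compare mapped and optical areas to see yours.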